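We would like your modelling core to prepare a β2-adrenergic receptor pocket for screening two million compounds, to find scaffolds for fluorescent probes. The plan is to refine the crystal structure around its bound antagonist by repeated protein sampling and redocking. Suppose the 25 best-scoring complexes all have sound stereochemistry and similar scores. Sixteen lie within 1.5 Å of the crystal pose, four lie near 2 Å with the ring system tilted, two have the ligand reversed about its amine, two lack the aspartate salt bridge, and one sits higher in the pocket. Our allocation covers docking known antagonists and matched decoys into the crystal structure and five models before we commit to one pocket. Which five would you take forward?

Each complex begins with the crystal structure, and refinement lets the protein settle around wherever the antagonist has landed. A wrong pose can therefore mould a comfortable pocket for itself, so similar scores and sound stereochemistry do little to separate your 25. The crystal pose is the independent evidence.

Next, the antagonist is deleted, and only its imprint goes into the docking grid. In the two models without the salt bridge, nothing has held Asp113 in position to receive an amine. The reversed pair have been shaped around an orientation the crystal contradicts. But does a wrong pose for this antagonist imply a poor pocket for other molecules? Each library compound is docked afresh. Asp113 is still present and may be within reach of a differently placed amine, while a reversed ring system may have opened space that another scaffold needs. Conversely, a close imprint of the native pose could favour only that antagonist's relatives.

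I therefore cannot rank the empty pockets by how faithfully their ligand sat. Which one screens best has to be found by docking the known antagonists and decoys. The crystal already represents the native arrangement, so filling most places from the sixteen risks testing much the same thing repeatedly. An unusual pocket that performs badly costs one slot and is removed before the large screen.

I would take the best-scoring model from each of your five groups: one near-native, one tilted, one reversed, one lacking the salt bridge, and the single higher pose. Treat all five as real candidates and choose by early enrichment, keeping the crystal if it wins. Check that the winner recovers several antagonist families, since you want new scaffolds. I am fairly confident in this allocation, but cannot predict the winner.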